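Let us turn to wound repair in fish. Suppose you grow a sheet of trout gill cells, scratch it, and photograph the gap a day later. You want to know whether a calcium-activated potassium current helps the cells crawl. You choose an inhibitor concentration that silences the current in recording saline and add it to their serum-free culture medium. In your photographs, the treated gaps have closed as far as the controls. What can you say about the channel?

Photographs like these can come about in two ways. Either the cells moved without the current, or the current was still flowing. You chose the dose in saline, and a blocker can become much weaker in culture medium within minutes. Leaving out serum does not guarantee protection. The evidence for this is narrow and the cause unsettled, so you have to check your own compound.

Take concentrations from the saline dose up to a few dozen times that. Prepare one set in fresh saline, incubate another in medium for 15 minutes, and leave a third with gill cells for the whole day. Now apply each to cells under voltage clamp, including medium without drug as a control. Divide the current with drug by the current without it, subtract from one, and multiply by 100. That is your percentage block.

Repeat the scratches with doses reaching one that blocks strongly in day-old medium. If closure slows, confirm specificity with another blocker and cells lacking the channel. Unchanged closure counts against the channel only once that strong block is established.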